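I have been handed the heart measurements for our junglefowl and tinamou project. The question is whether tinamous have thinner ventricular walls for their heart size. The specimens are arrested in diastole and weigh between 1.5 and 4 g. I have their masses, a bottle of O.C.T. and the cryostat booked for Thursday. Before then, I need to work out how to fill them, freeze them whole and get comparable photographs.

My instinct is to restore end-diastolic volume, but these walls have to survive freezing. O.C.T. is watery and probably swells just as the muscle stops stretching. Even one stroke volume can split the right ventricle, however good it looks beforehand.

I only need visible cavities, so each ventricle gets half a predicted stroke volume: 0.5 × 0.175 × M^1.05 mL, for heart mass M in grams. My range is therefore 0.13 to 0.38 mL, about a third of what instinct suggested. Any overshoot comes back out.

Half is only a working rule, so I will section spares first. Tears mean a lower fraction, while collapsed cavities mean checking for leaks. Both species then get the same fraction.

I will align the long axes, freeze, and take calibrated photographs of the block at transverse steps of 500 micrometres. In untorn hearts, I will average ten readings per free wall in each of the last two sections showing the right atrioventricular valve toward the apex. Dividing by 2 × √(A/π), with A the total section area, gives my comparative index.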